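Seeing blistered membranes on BeHAPe cells, a human line used for electrical recording, you might decide that they always look that way. In fact, pipetting and fresh medium promote the blisters, probably because of an unintended mutation, and gentler preparation reduces them.

Likewise, C2C12 muscle precursors transfected in suspension seem poor at fusing into fibres, yet do better when transfected as an attached layer. Detachment and concentrated polymer reagent possibly stress them. Both apparent defects depend on how the cells were handled.

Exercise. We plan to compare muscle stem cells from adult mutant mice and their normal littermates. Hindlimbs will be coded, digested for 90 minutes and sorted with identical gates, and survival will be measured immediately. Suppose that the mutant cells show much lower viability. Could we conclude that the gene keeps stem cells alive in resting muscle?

Solution. Between the animal and the measurement lies a harsh procedure performed on living cells. They react to it, and different cells may react unequally. Digestion here corresponds to pipetting or detachment, and death to blistering or failed fusion. Viability will read low, and a mutant that merely tolerates isolation badly would seem to be dying in the mouse. Identical processing does not exclude this, so the conclusion does not follow.

Digestion is known to activate p38 and JNK in these cells, impairing survival and engraftment with no culture at all. Repeat the comparison with 10 µM SB202190 and 2.5 µM SP600125 through digestion and sorting, using one-tenth strength for harvest and washes. Limit digestion to 40 minutes, removing released cells to ice halfway. Run DMSO-only portions of both genotypes alongside, since a gap that narrows with inhibitors would implicate the isolation.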